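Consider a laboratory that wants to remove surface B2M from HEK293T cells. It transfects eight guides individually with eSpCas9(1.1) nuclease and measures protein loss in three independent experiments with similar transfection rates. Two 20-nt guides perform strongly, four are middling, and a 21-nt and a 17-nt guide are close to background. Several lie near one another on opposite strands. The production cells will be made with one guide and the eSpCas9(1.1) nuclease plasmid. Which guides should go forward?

The two strongest guides should go forward. Before using any such ranking, check that the enzyme in the test is the enzyme that will make the edit. Nuclease rankings can mislead when the guides are destined for paired D10A nickases. A poor cutter, including one with a lengthened or shortened spacer, may then be useful beside a good partner, so pairs must be screened directly with the nickase.

In this laboratory, both testing and production use one guide with eSpCas9(1.1) nuclease. The screen has therefore measured exactly the activity required, and the positions of neighbouring guides have no bearing on the choice.

Subtract background from each knockout fraction, divide by the transfected fraction, and compare the leaders in light of their replicate variation. If they are indistinguishable, prefer the one with fewer predicted off-target sites and hold the other in reserve. Set aside the remaining six, including the 21-nt and 17-nt guides, because they performed worse with the intended editor. Then make the cells and confirm the edit by staining and amplicon sequencing.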